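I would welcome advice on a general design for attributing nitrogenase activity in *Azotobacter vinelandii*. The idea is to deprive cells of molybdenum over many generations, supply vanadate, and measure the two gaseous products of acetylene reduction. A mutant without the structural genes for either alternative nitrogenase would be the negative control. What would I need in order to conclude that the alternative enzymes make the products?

You will need evidence beyond the gases. Under those conditions your proposed control makes ethylene about as fast as its parent, with the same small share of ethane, roughly 0.6%. Ethane can therefore appear without either alternative enzyme.

Begin by confirming the deletions by PCR and blotting derepressed cells for NifDK, VnfK and VnfG. Expect plenty of NifDK in the starved mutant and little in the parent. Because cells store Mo, give them at least three passages in depleted ammonium medium before derepression, and check cellular Mo by ICP-MS.

The comparison that matters most is mutant against parent in 1 µM vanadate, each with and without 1 µM Mo. Measure both gases. Add cell-free blanks to define background and a ΔnifDK culture to show what the alternative enzymes produce alone. Even that culture gives only about 1% ethane when depleted, so verify that you can detect small peaks.

Keep the depleted mutant as your negative control only if it stays at background beside an active parent. If it is active, report it as an experimental strain and make no attribution from ethane alone.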